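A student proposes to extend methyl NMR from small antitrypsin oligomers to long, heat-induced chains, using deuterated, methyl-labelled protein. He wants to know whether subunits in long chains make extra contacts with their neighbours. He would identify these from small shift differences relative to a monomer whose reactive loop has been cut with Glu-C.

Question 1. Why would shifts near the base of sheet A fail to demonstrate extra contacts?

Answer. Even small heat-induced polymers differ there from the Glu-C product, which is cut at P5–P4. They agree almost completely with the chymotrypsin product, cut at P1–P1′. The monomer's cleavage site can thus supply the very pattern he seeks.

Question 2. How should he make his monomer?

Answer. He should leave bovine chymotrypsin and antitrypsin (1:1.5 by moles) overnight at 37 °C, quench with protease inhibitors, and run anion exchange from 0 to 1 M NaCl in 20 mM Tris, pH 8.0. This removes undigested protein and covalent complex, a loss he should accept. Both samples then go into one buffer for measurement at 328 K.

Question 3. Can he count on this monomer matching long chains?

Answer. No, the close agreement is established only for small polymers. He should first confirm that his smallest fraction overlays the new monomer, then work up through longer fractions, keeping the chymotrypsin product as his baseline.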